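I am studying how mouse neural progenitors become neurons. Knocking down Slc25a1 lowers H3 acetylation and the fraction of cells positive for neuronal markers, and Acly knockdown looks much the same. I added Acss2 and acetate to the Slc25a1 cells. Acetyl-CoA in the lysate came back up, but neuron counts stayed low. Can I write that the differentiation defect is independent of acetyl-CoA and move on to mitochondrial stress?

That sentence would discard a mechanism you have not excluded. A lysate cannot tell you whether acetyl-CoA reached the genes that decide fate, and ACSS2 and ACLY probably serve different pools. In airway basal cells short of citrate export, the acetate bypass can actually worsen differentiation, while imported citrate partly restores it.

Acetate does restore histone acetylation in some cell types, and separate pools remain an inference, so test your progenitors directly:

1. Check for SLC13A5 and express it if it is scarce. Compare cultures with and without citrate, confirming that the intracellular level increases. This is your key missing experiment.
2. Restore knockdown-resistant Slc25a1, with an equally expressed transport-dead control.
3. Measure accessibility and H3K27 acetylation at neuronal lineage genes early. Count neurons and glia later.
4. Find out how much acetate your medium contains, then vary Acss2 and acetate separately in control and knockdown cells to reveal any harm from the treatment.

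If citrate helps, that result, your Acly phenotype and the failed bypass together support dependence on the citrate route.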